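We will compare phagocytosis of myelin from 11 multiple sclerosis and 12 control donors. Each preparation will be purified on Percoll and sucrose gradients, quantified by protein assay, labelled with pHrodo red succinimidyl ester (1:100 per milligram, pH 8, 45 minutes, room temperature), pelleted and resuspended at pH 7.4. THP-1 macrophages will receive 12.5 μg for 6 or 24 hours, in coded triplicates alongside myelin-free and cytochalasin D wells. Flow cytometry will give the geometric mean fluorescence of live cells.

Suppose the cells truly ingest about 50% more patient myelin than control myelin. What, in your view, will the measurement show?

The signal depends on both the amount ingested and its brightness, so I first wonder whether 23 separately labelled preparations will carry equal amounts of dye. They will vary somewhat, but random differences mostly add scatter among donors. To erase a 50% increase, patient myelin would need to be systematically about a third dimmer per microgram. The ester reacts with abundant protein and lipid amines, and the purification, dye ratio, pH and time are matched. Disease-associated changes such as citrullination affect arginine rather than the lysines being labelled, so I see no likely source of a bias that large. Reading each preparation at acidic pH would confirm this cheaply.

I also consider background, which does not cancel in a ratio. Autofluorescence and surface-bound myelin pull the raw ratio towards one. However, pHrodo is dim at neutral pH, and the myelin-free and cytochalasin D wells let me estimate that contribution.

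I expect the measurement to show the real difference, with patient myelin giving roughly 1.5 times the control fluorescence after background correction, and a somewhat smaller ratio in the raw geometric means.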